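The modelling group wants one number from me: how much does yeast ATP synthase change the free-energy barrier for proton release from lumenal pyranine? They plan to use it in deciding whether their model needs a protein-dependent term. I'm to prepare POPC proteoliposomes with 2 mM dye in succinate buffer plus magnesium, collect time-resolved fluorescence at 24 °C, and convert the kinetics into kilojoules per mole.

Assuming an unchanged prefactor, the apparent barrier shift is ΔΔG‡ = RT ln(k_reference/k_protein), with RT = 2.47 kJ/mol. Everything hangs on the reference. Trapped dye runs at about half the bulk 9 ns⁻¹ even without protein, so inserting the bulk figure would manufacture around 1.5 kJ/mol. I have to measure k_reference in enzyme-free vesicles.

I'll swell 5 mg POPC in buffer with 2 mM pyranine, extrude through 100 nm pores, and take matched portions through reconstitution with and without synthase. Afterwards, each gets a Sephadex G-25 NAP-10 column. Leftover external dye makes the decay look faster, so unequal cleanup could itself produce a false barrier shift.

Next I'll record at 470 nm with 400 nm excitation. I'll fit the start of each decay, taking the instrument response into account, with 5 ns⁻¹ as a provisional, unconstrained value. Dilute dye in water should return about 9 ns⁻¹. If it's much lower, I'll sort out the response or fit before calculating energies.

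Why is enclosed dye slower? That part is unsettled. It may interact with the membrane. Equally, the lumen's high dye concentration, magnesium pairing, or local pH and buffering may be responsible, and fitting close to the resolution limit could exaggerate the difference. I can measure lipid-free loading solution at lumenal pH in a thin cell, using the same instrument and fit. If it matches the vesicles, membranes aren't needed to explain the result. If only vesicles are slow, encapsulation is implicated, though binding still isn't demonstrated. Neither outcome changes which reference belongs in my equation.

Inactive synthase can already move the rate a little, so I won't read a small shift as evidence of catalysis. Nor will I describe this as a barrier at the membrane surface. I'll send the modellers an apparent lumenal shift, with its uncertainty, calculated from the two filtered preparations.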